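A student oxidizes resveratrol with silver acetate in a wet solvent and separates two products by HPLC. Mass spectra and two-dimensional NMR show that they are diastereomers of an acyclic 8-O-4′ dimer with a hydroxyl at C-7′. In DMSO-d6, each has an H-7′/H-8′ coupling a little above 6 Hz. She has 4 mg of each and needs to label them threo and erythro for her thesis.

**1. How do these couplings arise?**

A vicinal coupling reflects the dihedral angle between two protons, averaged over the conformers present. Rotation about C-7′–C-8′ probably explains why both isomers give about 6 Hz in DMSO-d6, although this is unproven. The neolignan rule of 7–9 Hz for threo and 3–4 Hz for erythro applies mainly in chloroform. Here it makes erythro look like threo, and ROE correlations cannot separate them either.

**2. What should she compare instead?**

She should record both carbon spectra under identical conditions and locate C-7′ and C-8′ by HSQC and HMBC. The isomer with both carbons further downfield, typically by 0.5–1 ppm, is provisionally threo.

**3. How can she test so small a difference?**

She should rerun both samples in acetone-d6 and measure the H-8′ doublet, since H-7′ may also couple to the hydroxyl. Threo should be near 7 Hz and erythro roughly 1 Hz lower. Support for this check is limited, so her labels stay tentative unless the larger coupling and the downfield carbons belong to the same compound.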